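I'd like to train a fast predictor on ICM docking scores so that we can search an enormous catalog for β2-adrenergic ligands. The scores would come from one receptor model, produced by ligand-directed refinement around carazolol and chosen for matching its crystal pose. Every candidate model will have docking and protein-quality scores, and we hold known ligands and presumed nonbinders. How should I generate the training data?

Your predictor will inherit the pocket's mistakes. Some refined β2 pockets that preserve the crystal pose screen worse in ICM than the crystal itself, whereas some that change it screen better.

Average the two normalized scores and retain 25 models. Group them by residue contacts, cutting at about 0.6 on 1 − (shared contacts / contacts in either). Screen each group's highest scorer beside the crystal.

Test your pose requirement with a few passing models and equally many failing representatives, choosing finalists on half your ligands and nonbinders and comparing on the remainder. Abandon the requirement if a failing model wins beyond bootstrap noise. Generate training scores from the best eligible structure, crystal included.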